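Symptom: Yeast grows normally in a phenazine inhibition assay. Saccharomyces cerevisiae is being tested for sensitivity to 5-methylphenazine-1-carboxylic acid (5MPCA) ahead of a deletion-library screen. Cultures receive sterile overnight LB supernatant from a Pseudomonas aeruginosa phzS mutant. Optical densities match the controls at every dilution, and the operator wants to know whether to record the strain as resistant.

Likely cause: The supernatant may lack 5MPCA despite the pathway block. Findings are inconsistent across laboratories, so look for m/z 239.0815 by positive-mode LC-MS.

Remedy: Switch to E. coli K-12 expressing phzA-G, phzM and late-frameshifted phzS (nucleotide 998). Culture it overnight in LB at 30 °C with shaking and plasmid selection, filter, and confirm production. Supplement the filtrate and matched empty-vector controls with 5 mM dithiothreitol at the last moment, and aerate the assay.

Limit: Reduction strengthens antibacterial activity, but its benefit and the dose need establishing for yeast. Titrate dithiothreitol and test it alone.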